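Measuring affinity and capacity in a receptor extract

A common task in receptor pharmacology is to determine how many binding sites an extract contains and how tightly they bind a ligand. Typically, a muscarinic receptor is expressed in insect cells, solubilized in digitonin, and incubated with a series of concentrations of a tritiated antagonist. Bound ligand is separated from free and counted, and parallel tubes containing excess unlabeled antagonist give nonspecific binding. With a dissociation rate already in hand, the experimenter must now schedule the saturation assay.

Choose the incubation time from a long association time course. The familiar rule of five dissociation half-lives assumes that binding climbs steadily to equilibrium, but in some extracts it overshoots and then falls for hours. Sites appear to shift slowly toward lower affinity, although the mechanism is unproven. Neither single-exponential dissociation nor a Hill coefficient near 1 excludes this behavior. Stopping early to avoid denaturation then inflates apparent affinity, capacity, or both.

For digitonin-solubilized M2 receptor from Sf9 cells at 30 °C, [³H]N-methylscopolamine binding peaks at about 20 minutes and is steady from 9 to 21 hours. Incubate for about 15 hours and expect a Kd near 10 nM. Allow about 30 hours for [³H]quinuclidinyl benzilate.

Establish the time for your own preparation as follows.

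1. Measure specific binding below, near, and above Kd. Sample densely in the first hour, then at 3, 6, 9, 15, and 21 hours. Early flattening may be only the peak.
2. If binding overshoots, fit B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t). Here P is the plateau, which must be left free, A is the amplitude of the decline, and k_fast and k_slow describe the rise and fall. After the peak, the fractional overestimate is about (A/P)·exp(−k_slow·t).
3. See where the decline ends. A stable, nonzero level favors redistribution, while continuing loss suggests inactivation.
4. Select a time within the observed plateau at every concentration.
5. Confirm that the endpoints lie on a separate saturation curve measured at that time. Because a labile subpopulation could also leave a plateau, address any remaining doubt by testing whether saturating radioligand, added late, recovers the lost binding.

Revalidate after adding an allosteric modulator, and report capacity as specific to the radioligand. Real inactivation can still occur, and these timings should not be assumed for membranes, purified monomers, or other receptors.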